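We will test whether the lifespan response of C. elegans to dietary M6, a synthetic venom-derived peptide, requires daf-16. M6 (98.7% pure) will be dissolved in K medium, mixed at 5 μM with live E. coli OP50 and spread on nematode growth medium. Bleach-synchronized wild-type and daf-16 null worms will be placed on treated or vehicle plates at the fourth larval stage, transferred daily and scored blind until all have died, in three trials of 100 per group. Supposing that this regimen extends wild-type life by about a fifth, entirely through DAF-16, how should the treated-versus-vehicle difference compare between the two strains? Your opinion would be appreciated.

At 20 °C, wild-type worms live roughly 18–20 days, so a one-fifth extension adds about four days. Null daf-16 worms typically live roughly 13–15 days.

Peptide loss deserves consideration. An assumed 100 μl of mixture supplies only 0.5 nmol, which could diffuse into 10 ml of agar, diluting about a hundredfold, or be digested by live bacteria within hours. However, the supposed extension already includes those losses, and both strains receive the same food and daily transfers. Exposure would have to differ greatly between strains to distort the comparison, which is unlikely.

The mutants might also die too soon to show a benefit. Yet two weeks allows prolonged exposure, and DAF-16-independent interventions can extend their lives. A proportional gain would be nearly three days. With a rough standard deviation of four days, the standard error of each treatment difference is about 0.6 days per trial, so that gain would be readily visible.

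The treated-versus-vehicle difference should therefore be about 20%, or four days, in wild type and approximately zero in daf-16 nulls, whose two survival curves should overlap at their shorter lifespan. The genotype-by-treatment interaction is the direct test of this contrast.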